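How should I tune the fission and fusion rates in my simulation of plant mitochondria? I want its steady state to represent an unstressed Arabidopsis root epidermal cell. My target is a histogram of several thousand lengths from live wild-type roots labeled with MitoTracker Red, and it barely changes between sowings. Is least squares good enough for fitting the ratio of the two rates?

The usual approach is to adjust the ratio until the histograms match, but that builds any error in your lengths into the model. MitoTracker Red can give longer Arabidopsis mitochondria than protein reporters give, which would push your fit toward too much fusion. Repeated sowings cannot expose this, because you stained them all.

Replace the target first. Collect lengths from unstained roots stably expressing a matrix fluorescent protein, keeping the same cell layer and lighting. Fit those, then repeat with an outer membrane reporter to see whether the marker matters. Least squares is a reasonable starting point.

Do not shrink the old histogram by a borrowed factor, since the evidence is too sparse to supply one. To assess it, put reporter seedlings through your exact protocol with and without dye. Segment the reporter channel identically, average the seedling medians in each group, and compute 100 × (stained / mock − 1). Bootstrap over seedlings for a confidence interval. Keep the old data only if no bias within that interval would alter your conclusion about the rates.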